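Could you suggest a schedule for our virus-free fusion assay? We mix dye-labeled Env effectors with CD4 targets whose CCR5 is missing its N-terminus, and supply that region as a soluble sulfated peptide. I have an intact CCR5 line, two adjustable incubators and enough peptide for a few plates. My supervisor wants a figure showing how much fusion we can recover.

Most people would mix everything at 37°C, or precool the cells and add peptide shortly before warming. Either can read severalfold low. Env seems to spend hours engaging the shortened receptor, and that clock starts only when peptide binds. Here is how I would use your plates.

1. Set each incubator to the highest temperature at which its line cannot fuse. Try 27°C for truncated targets with peptide and 18°C for intact ones. The truncated receptor assembles poorly in the colder incubator.
2. Most importantly, include 200 μM peptide as you combine the cells.
3. Wait two hours, move to 37°C for another two without changing the medium, and image.
4. Score F as fused cells over fused cells plus unfused targets touching effectors. Plot 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).
5. Check that saturating gp41 inhibitor, given just before warming, leaves essentially no dye mixing. Then try longer waits to find the plateau.

Include both shortcuts as controls, since this timing comes from one Env and yours may gain less. State receptor densities in the legend.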